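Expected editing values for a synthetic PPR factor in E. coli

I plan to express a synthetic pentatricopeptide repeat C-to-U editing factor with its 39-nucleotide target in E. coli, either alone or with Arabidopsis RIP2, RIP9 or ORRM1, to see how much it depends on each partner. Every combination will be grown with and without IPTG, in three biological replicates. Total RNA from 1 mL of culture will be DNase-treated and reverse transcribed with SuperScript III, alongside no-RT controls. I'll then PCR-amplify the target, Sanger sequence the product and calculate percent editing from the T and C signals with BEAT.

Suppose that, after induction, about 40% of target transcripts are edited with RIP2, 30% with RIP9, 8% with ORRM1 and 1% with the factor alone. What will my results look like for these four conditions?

An edited U becomes an A in the cDNA and a T in the PCR product, so the question is whether anything changes its share along the way. Edited and unedited molecules differ by one internal base and should be extracted, reverse transcribed and amplified almost equally. Leftover plasmid would add unedited C, but it would need to supply a fifth of the template to turn 40% into 32%. Clean no-RT controls would rule that out.

The important loss comes at the chromatogram. Even good Sanger traces have background peaks of roughly a few percent of the main signal, and a minor base usually needs to reach about 5% to be called reliably. BEAT estimates and subtracts background, but it cannot recover a peak smaller than the fluctuations in that background. Editing of 30% or 40% is far above this limit, and 8% is modestly above it. A 1% signal is several times too small, and averaging three traces is unlikely to rescue it. Unequal dye incorporation can also shift the larger values by a few points, but should not change their order.

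Expect roughly 40% with RIP2, 30% with RIP9, a small and less precise T peak near 8% with ORRM1, and no detectable editing with the factor alone. That last condition will read as zero or a noise-level value, indistinguishable from an unedited template. Uninduced cultures should be low or undetectable, although leaky expression could give some editing with the RIP proteins. The factor will therefore appear to require a partner absolutely, even though it has weak activity of its own. Report that condition as below the detection limit, and don't calculate fold stimulation from it. To distinguish 1% from zero, deep-sequence the amplicons alongside a target-only or catalytically inactive control that establishes the error rate at that position.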